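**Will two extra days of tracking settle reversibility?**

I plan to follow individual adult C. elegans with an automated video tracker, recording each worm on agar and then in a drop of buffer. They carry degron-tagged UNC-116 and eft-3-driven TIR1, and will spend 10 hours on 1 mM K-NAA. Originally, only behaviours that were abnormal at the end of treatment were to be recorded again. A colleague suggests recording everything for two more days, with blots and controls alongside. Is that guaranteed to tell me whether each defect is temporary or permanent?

**Best answer**

No. It is worth doing, but it may leave permanence undecided.

Your original design would miss a major defect. After this treatment, adults crawl slowly but appear to swim normally. A day later, crawling is normal and swimming is strongly impaired. You would have dropped the buffer recordings just before they became informative. Tracking individuals does not help with that, because each worm's score at removal need not be its worst.

Here is how I would run it.

1. Keep the pulse at 10 hours. Kinesin-1 recovers only weakly after that, but minimally after 24 hours. It recovers partially after 3 hours, although such a short pulse may end before a defect appears.
2. Track age-matched untreated worms of the same strain and pulsed TIR1-only worms as well. The untreated group matters because this line swims slightly worse than wild type even without auxin.
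3. Transfer to auxin-free plates, and record both behaviours at removal and 24 and 48 hours later. Blot UNC-116 from identically treated siblings each time.
4. If the controls also decline, deal with ageing, leaky degradation or auxin toxicity before interpreting anything else.
5. If a behaviour worsens only in pulsed degron worms, map its onset in adults under continuous auxin. Cover 1–24 hours, staggering the starts so that all groups are recorded within about an hour. Do not assume that the order of failure predicts the order of recovery.

The reason there is no guarantee is that the motor may still be scarce at your last recording. Swimming might fail because the protein stays low too long, or because the pulse causes lasting damage, and poor swimming with a faint band fits both.

Call any defect that returns to control levels reversible, even with incomplete protein recovery. Suspect lasting damage if a defect outlasts the protein's return. If the protein is still low, report continued partial depletion and try a shorter pulse or lower dose.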